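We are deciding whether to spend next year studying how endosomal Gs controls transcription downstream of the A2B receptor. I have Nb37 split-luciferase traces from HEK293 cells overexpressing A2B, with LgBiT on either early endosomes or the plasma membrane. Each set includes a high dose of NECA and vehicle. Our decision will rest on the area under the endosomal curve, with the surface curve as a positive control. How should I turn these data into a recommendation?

Run one more experiment before you recommend anything. Nb37 picks up Gq/11 activity as well as Gs, and for A2B you should expect most of the endosomal response to depend on Gq/11. Your current area could commit you to a year on the wrong pathway, and vehicle correction offers no protection.

1. For each anchor, divide the cells between 1 µM YM-254890, which inhibits Gq/11, and matched 0.1% DMSO. The Gq/11 share varies with location, so one correction cannot serve both.
2. Incubate for 30 minutes at 37°C and keep the compound in the wells to the end.
3. Collect 5 minutes of baseline and 30 minutes with NECA or vehicle.
4. Express each well as fold over baseline, then subtract the vehicle mean within each pretreatment.
5. Compare the full traces, and integrate the YM-254890 curves as your Gs estimates.

Base the decision on whether a reproducible endosomal response persists under inhibition. Crosstalk may blur the separation, so confirm that this remainder disappears in Gαs/Gαolf double-knockout cells before committing.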